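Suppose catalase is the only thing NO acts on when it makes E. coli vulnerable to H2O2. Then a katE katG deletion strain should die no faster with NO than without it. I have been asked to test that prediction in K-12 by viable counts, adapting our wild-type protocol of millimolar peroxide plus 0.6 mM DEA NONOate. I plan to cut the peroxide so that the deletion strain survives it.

Cutting only the peroxide would appear to confirm a prediction that is wrong. Between 0.2 and 0.75 mM H2O2, this strain is sensitized by 0.06 mM donor, yet not by 0.6 mM. The extra killing goes through blocked respiration and the flavin reductase Fre. Excess NO might protect the cells, but that is only one possible explanation.

So both concentrations must come down. I'll find a peroxide level that halts growth without killing, starting at 0.5 mM in aerated exponential cultures in LB, pH 8, at 37 °C. Cultures get a single addition of 0, 0.06 or 0.6 mM donor, with or without peroxide, for 45 minutes. Since pH and gas loss affect exposure, survival will guide my final doses.

For each pair I'll multiply the two single-agent surviving fractions and ask whether the combination falls below that by more than replicate scatter. Deleting fre should nearly erase a low-dose effect.

If neither dose sensitizes, I'll vary both agents and the sampling time before reporting nothing detectable. If our usual dose works, it stays. If only the smaller one does, I switch.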